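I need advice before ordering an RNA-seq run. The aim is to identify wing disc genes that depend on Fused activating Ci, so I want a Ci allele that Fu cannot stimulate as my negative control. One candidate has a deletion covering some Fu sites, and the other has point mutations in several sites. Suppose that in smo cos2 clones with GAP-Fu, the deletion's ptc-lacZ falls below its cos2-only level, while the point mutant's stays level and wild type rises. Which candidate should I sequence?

Neither has qualified yet. When Cos2 is missing, overexpressed membrane-tethered Fu can produce both patterns in variants that respond with Cos2 present. A hyperactive deletion can even lose activity there despite responding strongly otherwise. Nobody knows why the fall occurs, so it does not mark the deletion as the cleaner control. Your sequenced discs would contain Cos2, and a control that still responded would make real targets drop off your list.

Before preparing libraries, make each candidate the only Ci source and express GAP-Fu in smo clones that retain Cos2. Compare each with its own smo clones lacking GAP-Fu, and include wild type as the positive control.

Then measure ptc-lacZ at the anterior-posterior border with normal Fu and with kinase-inactive fu^(mH63), normalizing to control borders processed alongside. Give this comparison particular weight, because Fu activates even variants missing several sites at the normal border.

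Sequence a candidate only if it shows no Fu response in either test. If both respond, drop them as negative controls and compare normal with fu^(mH63) discs to find genes that depend on Fu kinase activity.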